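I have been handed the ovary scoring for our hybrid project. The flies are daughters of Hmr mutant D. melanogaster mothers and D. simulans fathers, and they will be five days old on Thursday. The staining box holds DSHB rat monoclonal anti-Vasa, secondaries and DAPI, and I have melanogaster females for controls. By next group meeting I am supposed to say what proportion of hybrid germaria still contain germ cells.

My count would treat a dark germarium as an empty one, so I need to know whether this antibody can see early hybrid germ cells. It binds melanogaster Vasa but not simulans Vasa. These flies carry both alleles, yet only the simulans protein is detectable in such hybrids from the germarium through stage 3. I could end up calling nearly every occupied germarium empty.

My controls would not warn me. Pure melanogaster would stain well, and because melanogaster Vasa appears later in hybrids, I could still get bright older chambers and a whole-ovary Western band. Here is what I need to do.

1. Above all, I must get an antibody that sees both proteins. I will try a rabbit polyclonal, starting at 1:500 after 30 minutes in 3.7% formaldehyde. Polyclonals vary, so it has to stain germaria of both parents before I trust it.

2. I will choose laser power and gain on hybrid germaria, since simulans Vasa may be severalfold scarcer than melanogaster Vasa in hybrid ovaries.

3. I will co-stain with the monoclonal. The delay rests on qualitative evidence from one cross and has no known cause, so mine could differ. My miss rate will be the number of polyclonal-positive germaria lacking monoclonal signal, divided by all polyclonal-positive germaria.

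4. I will verify emptiness using Traffic jam for somatic cells and alpha-spectrin for round spectrosomes and branched fusomes. To call a stem cell, I need both a spectrosome and a position in the niche, because differentiating cells can sit at the tip.

5. I will present occupied germaria over all germaria scored, with the antibody and my rule for picking ovaries.

I still expect plenty of real loss. If the polyclonal arrives late, though, I can only say that negatives lack detectable melanogaster Vasa, and I must repeat the staining before claiming more.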